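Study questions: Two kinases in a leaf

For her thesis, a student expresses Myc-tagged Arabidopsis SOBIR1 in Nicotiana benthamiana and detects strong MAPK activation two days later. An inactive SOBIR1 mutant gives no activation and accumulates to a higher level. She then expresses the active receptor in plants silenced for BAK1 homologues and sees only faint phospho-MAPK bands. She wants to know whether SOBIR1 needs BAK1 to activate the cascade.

**1. What should she expect silencing to do to SOBIR1 abundance?**
It should fall. Losing a partner differs from losing catalytic activity, so her faint bands might just reflect less receptor.

**2. Which experiment separates the explanations?**
She should co-express SOBIR1 with wild-type or dominant-negative BAK1 (untagged D416N or C408Y) in unsilenced plants, including a neutral control and matching receptor levels.

**3. Which result would support a signalling role?**
The variants should give weaker MAPK activation than wild-type BAK1 and less phosphorylation per receptor, calculated as immunoprecipitated SOBIR1's Pro-Q Diamond intensity divided by its Sypro Ruby intensity.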